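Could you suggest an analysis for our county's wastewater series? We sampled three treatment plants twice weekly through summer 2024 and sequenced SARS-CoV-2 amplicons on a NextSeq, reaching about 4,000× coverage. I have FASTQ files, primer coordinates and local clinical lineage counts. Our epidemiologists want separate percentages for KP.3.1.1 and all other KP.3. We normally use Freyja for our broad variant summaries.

For relatives this close, estimate individual genomes and add them up afterward. Freyja's single barcodes omit the extra mutations in circulating viruses, including those shared across your two groups. That can shift abundance either way, even at 4,000× with narrow bootstrap intervals.

1. Obtain a complete, lineage-labeled mutation-annotated tree covering that summer, including inferred ancestors. Missing diversity can reduce the benefit.
2. Run WEPP with the tree, reads, primers and reference, masking bases below Phred 20 and alleles below 0.5%. It places reads on the tree, selects candidate haplotypes and repeatedly fits and prunes them.
3. Total the proportions as KP.3.1.1 with its descendants, remaining KP.3, and everything else. Resolve aliases so that MC lineages count under KP.3.1.1.
4. Pool the two groups wherever indistinguishable haplotypes span them.
5. Compare with your clinical proportions, allowing about a week's lag.

Treat haplotypes near 1% cautiously wherever coverage falls below roughly 2,500×. Validation is still limited, so test this split on simulated mixtures of real genomes. Simulating lineage roots would hide the very error you are checking for.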